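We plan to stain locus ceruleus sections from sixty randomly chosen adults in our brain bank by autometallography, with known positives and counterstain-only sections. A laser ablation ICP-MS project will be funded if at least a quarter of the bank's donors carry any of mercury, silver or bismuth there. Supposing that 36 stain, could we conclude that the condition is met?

Neuromelanin posing as grains would be most readers' objection, and your counterstain-only sections deal with it.

You are counting carriers with a method that sees only some chemical forms, which makes totals run low. That may well happen here. Though the evidence is limited, half or more of unstained cases show metal by ablation, most often silver, probably in forms that the stain cannot develop. It would matter if you were estimating full prevalence or declaring the other 24 metal-free.

But you are asking whether a minimum is exceeded, and overlooked carriers could only raise your figure. Sixty percent clears a quarter comfortably, even allowing for sampling error. Since any of the three metals qualifies, the grains' identity cannot change the answer either. Stain as planned, and on that result report the condition as met.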